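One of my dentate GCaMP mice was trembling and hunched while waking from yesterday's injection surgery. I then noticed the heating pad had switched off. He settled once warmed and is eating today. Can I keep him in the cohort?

Yes, keep him. Trembling and hunching that resolve with warming fit hypothermia after anesthesia, and a brief chill is unlikely to affect expression or imaging weeks later.

- Check his weight, posture, grooming and incision daily for the next three to five days.
- Finish the planned analgesia and put moist food on the cage floor.
- Call the vet if hunching returns, he stops eating, or he approaches your protocol's weight loss limit (often 15 to 20%). Call immediately for seizures, circling or marked lethargy.

Note the episode in his surgery record, report it if your protocol requires, and apply your usual inclusion criteria. Before the next surgery, check whether the pad has an automatic shutoff, as many do. Keep recovery cages half on the heat so mice can move off it.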